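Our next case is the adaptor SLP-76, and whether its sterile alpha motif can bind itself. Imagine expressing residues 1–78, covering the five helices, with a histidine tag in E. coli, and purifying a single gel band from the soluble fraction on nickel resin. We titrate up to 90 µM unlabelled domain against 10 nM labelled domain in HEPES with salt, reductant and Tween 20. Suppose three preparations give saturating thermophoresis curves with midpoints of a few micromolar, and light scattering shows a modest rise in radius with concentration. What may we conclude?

The main alternative to consider is that the fragment fails to fold and simply sticks to itself. To explain your curves, misfolded material would have to bind reproducibly and saturably in all three preparations. That seems unlikely. Sterile alpha motifs are small domains that usually fold independently, your boundaries include all five helices, and the protein comes from the soluble fraction. Reductant and Tween also discourage disulfide linking and nonspecific sticking. Solubility does not prove folding, but aggregation would more typically give erratic traces and a large rise in radius, since scattering is very sensitive to big particles. Your modest rise fits small oligomers.

Nor should the labelled protein distort the midpoint through depletion, since 10 nM is hundreds of times below it, while 90 µM reaches well into the plateau.

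You can reasonably conclude that the isolated SLP-76 domain self-associates in solution with an apparent affinity in the low micromolar range, supported by two different physical measurements. Call the affinity apparent because the unlabelled domain also binds itself, so an exact dissociation constant needs a self-association model. These data do not distinguish dimers from other small oligomers, or establish that full-length SLP-76 uses this interaction in T-cells.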